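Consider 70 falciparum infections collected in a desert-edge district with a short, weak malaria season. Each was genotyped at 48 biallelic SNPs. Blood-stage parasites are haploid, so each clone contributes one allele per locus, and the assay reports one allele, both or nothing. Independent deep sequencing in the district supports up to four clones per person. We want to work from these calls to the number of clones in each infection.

A hasty fit with generous maxCOI can report many clones in a single-clone infection.

At allele frequency p, m unrelated clones all match with probability p^m + (1 − p)^m. Expected heterozygosity is therefore 1 − p^m − (1 − p)^m, averaged over called loci.

Homozygosity should thus exclude large m. However, missing calls contribute nothing, and THE REAL McCOIL's categorical method must also estimate p. Samples with many missing or minor-allele calls can escape upward, although the cause remains unsettled and the evidence is simulated.

Hence set maxCOI to the locally supported 4, with M0 within it. Rerun at higher caps, accepting increases only where observed heterozygosity supports them.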